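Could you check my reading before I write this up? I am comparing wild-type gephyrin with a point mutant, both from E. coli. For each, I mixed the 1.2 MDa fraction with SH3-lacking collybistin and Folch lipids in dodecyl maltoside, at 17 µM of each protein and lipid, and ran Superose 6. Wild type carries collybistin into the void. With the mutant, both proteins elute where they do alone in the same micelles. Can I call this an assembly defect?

Yes, your reading is sound. Separate peaks mislead when the input is isolated gephyrin trimers in plain buffer, because even wild type then fails to form a complex that survives the column. You used higher oligomers and supplied brain lipid, which is the most favorable combination, and your wild type assembles. That explanation does not apply, so finish the comparison as usual.

1. Run the void, free gephyrin and free collybistin fractions on SDS-PAGE. For each protein, divide its void band intensity by its total across those fractions.
2. Report these shares alongside the void peak heights and your single-protein controls.
3. Repeat with independent preparations, keeping concentrations and incubation times matched.
4. Check that the mutant retains receptor-loop binding or molybdenum cofactor synthesis, which would argue against general misfolding.

Describe the mutant as defective in forming a stable complex under these conditions. Avoid saying that it cannot bind collybistin, since a weak interaction could come apart during the run. You have no need to redesign the reconstitution.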